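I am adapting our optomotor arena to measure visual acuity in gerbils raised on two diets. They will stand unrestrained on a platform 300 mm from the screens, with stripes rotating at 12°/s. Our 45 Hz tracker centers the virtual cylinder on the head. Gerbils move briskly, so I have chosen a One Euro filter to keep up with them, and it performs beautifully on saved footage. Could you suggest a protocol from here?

Replace that filter first, because it smooths least when the animal moves suddenly. A fast cylinder shift expands the stripes on one side and can resemble an approaching threat. The animal starts, the cylinder chases it, and it starts again. A dead zone would also let big jumps through. The evidence is qualitative and comes from mice, so step 3 is essential for gerbils.

1. Slow the center deliberately. From head positions p, calculate c[t] = (p[t] + ... + p[t−N+1])/N. Preload the buffer with the first valid position. Begin with N = 30, which at your frame rate spans about 0.7 seconds and trails by about 0.3 seconds.
2. Apply this to the center only. Stripe rotation and the head angles you analyze must bypass it.
3. Tune on live gerbils, since footage cannot take fright. Save head and center traces, and search for abrupt movements that follow one shift and trigger the next. Raise N gradually until these episodes disappear, even if the traces already look free of noise. Use that N for both diets.
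4. Estimate the spatial frequency error as offset divided by screen distance. A 15 mm offset in your arena gives up to roughly 5%, fading as the gerbil settles. A compact platform limits these excursions.
5. At each spatial frequency, score the fraction of frames with head velocity within 9°/s of the stimulus velocity. Score stationary-grating trials against the same velocity trace, and subtract that chance level.
6. Fit a logistic function to the descending side of the response curve, and report its half-maximum point as acuity. Healthy C57BL/6 mice, if available, provide a rig check, with an expected peak near 0.2 cycles/degree and threshold near 0.4. Do not assume those values for gerbils.
7. Look for agitation again whenever software, frame rate or latency changes.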